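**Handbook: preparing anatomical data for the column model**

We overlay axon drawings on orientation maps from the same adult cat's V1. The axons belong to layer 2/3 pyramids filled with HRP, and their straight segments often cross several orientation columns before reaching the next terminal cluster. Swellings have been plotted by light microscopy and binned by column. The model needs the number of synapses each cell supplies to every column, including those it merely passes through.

Multiply swellings on straight connecting segments by 0.55, and those in clusters by 1, before summing any column. Only around half of the former make synapses, while the others enclose mitochondria and no vesicles.

1. **Split each bin into branched clusters and sparsely beaded connectors.** Log swelling sizes and your cutoff, which probably affects the factor.

2. **Compute S = N(cluster) + 0.55 × N(connector), with or without myelin.** Otherwise, columns that are only crossed receive nearly twice their proper input. Exempt boutons already proven synaptic.

3. **Rerun the model at 0.4 and 0.7.** Evidence for the factor is slim, so the real range could be broader.

4. **Test it in serial electron micrographs if possible.** Preselect swellings of all counted sizes from both compartments in several cells, and section right through each. Divide those with vesicles and a postsynaptic density by all examined, comparing cells before pooling. New species, ages, labels or cell types need recalibration.

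5. **Do not weaken connector synapses.** Their postsynaptic densities look similar in size to those in clusters, and their physiological strength is unknown.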